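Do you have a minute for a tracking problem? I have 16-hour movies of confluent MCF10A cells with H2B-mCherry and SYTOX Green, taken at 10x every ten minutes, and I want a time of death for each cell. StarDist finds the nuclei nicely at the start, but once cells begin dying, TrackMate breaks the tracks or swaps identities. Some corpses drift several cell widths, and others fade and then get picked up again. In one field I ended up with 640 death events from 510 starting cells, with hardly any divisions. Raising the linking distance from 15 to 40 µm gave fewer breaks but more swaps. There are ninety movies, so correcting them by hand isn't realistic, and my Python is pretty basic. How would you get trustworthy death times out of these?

I'd stop tracking corpses and end each track at its first sustained SYTOX rise. Your excess events are probably the same dead cells counted repeatedly, and you only need identity up to the moment of death.

Run StarDist on H2B alone and return TrackMate's LAP tracker to 15 µm, with gap closing over two frames at about the same distance. Turn off merging and, since divisions are rare, splitting. Export the spots table with mean intensities for both channels.

Then apply one rule per track. It must begin SYTOX-negative for at least three frames, and death is the first of three consecutive frames above threshold. Ignore everything afterward. Start with a threshold about five standard deviations above live nuclei after background subtraction, and check it against some obvious deaths. A rediscovered bright corpse fails the first condition. Faded ones could pass it, so also restrict the analysis to tracks present in the first frame, which caps deaths at the starting count. Record tracks that end while negative as censored, distinguishing those lost early from survivors.

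Watch that early loss rate, because cells lost just as they die will make survival look too good. If it exceeds roughly 5 to 10%, check whether mCherry fades as SYTOX appears. If so, segment a sum of the two normalized channels. If whole fields jump, register the movies first.

Validate on about 50 randomly chosen cells in each of three movies, including your worst, aiming for agreement within two frames. Then freeze the settings and run all ninety with TrackMate Batcher. The scoring needs only a short pandas script grouping by movie and track ID.

If swaps remain common, count SYTOX-negative nuclei in each frame and divide by the starting number. With so little division, that gives you a survival curve and median death time without tracking, though you lose individual histories.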